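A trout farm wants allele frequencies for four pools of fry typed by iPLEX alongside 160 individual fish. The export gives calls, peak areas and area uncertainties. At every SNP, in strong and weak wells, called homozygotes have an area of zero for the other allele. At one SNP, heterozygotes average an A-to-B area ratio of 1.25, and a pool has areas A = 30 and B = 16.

A hurried answer of 16/46, or 0.35, would understate B, because equal allele amounts give a larger A peak at this SNP.

**1. When do area ratios need more than the usual heterozygote correction?**

They need more when absent alleles receive spurious area, scattering homozygotes or shifting their means away from 0 and 1. Subtracting each peak's uncertainty from its area can then tighten the clusters, and interpolating pools between all three genotype means handles the displaced endpoints.

**2. Does that apply to these trout?**

It does not. The absent allele reads zero even in weak wells, so homozygotes already sit exactly at 0 and 1. Subtraction has no scatter to remove and could erase a rare allele's faint peak. Use the raw areas, keeping the uncertainties for quality control.

**3. What is the pool's B frequency?**

Apply the standard correction, kB/(A + kB), where k is the heterozygote A-to-B ratio. Here kB = 1.25 × 16 = 20, so the frequency is 20/50 = 0.40. Repeat with each SNP's own k, and check against individually typed pool members where available.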